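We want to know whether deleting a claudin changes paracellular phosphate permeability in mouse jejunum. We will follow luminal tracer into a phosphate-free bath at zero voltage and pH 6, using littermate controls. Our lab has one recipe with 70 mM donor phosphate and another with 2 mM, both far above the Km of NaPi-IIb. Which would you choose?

With either recipe, you will collect the output of two processes and interpret it as one. The resulting overestimate is worst when the process you care about is the smaller. Gland sequencing has a comparable difficulty: a peptide with few coding reads can rank highly because of unexplained reads in its transcript's untranslated tail.

Your unwanted counts come from phosphate ferried through the cells. At 2 mM they would inflate permeability in both genotypes and dilute a real junctional difference, perhaps persuading you that the claudin hardly matters.

Exceeding the Km merely puts the carrier on its plateau, and even with low expression that plateau can be a large part of the total. On the limited evidence available, jejunal flux favours absorption at 2 mM but is much larger and symmetric at 70 mM. Choose 70 mM, and balance the osmolarity of the baths. Since the deletion could also alter transport, reverse the same gradient and tracer in matched tissue from each genotype. Call the flux paracellular once the ratio of the two directions has a narrow confidence interval around one.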